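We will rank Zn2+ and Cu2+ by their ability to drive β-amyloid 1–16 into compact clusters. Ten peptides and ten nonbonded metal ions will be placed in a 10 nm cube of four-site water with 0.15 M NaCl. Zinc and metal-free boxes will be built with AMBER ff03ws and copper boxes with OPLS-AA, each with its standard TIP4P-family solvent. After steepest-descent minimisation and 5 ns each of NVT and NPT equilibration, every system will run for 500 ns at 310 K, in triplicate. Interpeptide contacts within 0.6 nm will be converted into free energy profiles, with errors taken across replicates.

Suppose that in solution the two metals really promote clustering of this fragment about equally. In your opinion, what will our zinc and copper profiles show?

Peptide clustering in a simulation depends on a fine balance among peptide–peptide, peptide–water and ion interactions, all set by the force field. AMBER ff03ws deliberately strengthens protein–water attraction to keep disordered chains expanded and reduce sticking. OPLS-AA with TIP4P lacks that correction and tends to make such chains too compact and too ready to associate.

Here the force field changes together with the metal. That would be tolerable only if its effect were much smaller than any metal effect of interest, but even a fraction of kT per contact adds up to several kT across a cluster.

The profiles will therefore probably differ even though the real metals act equally. Copper will most likely show a minimum at higher contact numbers, while zinc will favour fewer contacts and looser, shorter-lived clusters. The size of the gap is hard to predict and also depends on the ion parameters. Triplicates could make it look convincing, because every replicate shares the same bias, and the metal-free boxes provide a baseline only for zinc.

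This design cannot rank the ions. Run zinc, copper and metal-free systems with one force field and water model, using consistently derived ion parameters, and compare each metal with that common baseline. Ideally, repeat all three in the second force field to see whether the ranking survives, and check that the nonbonded ions give sensible histidine coordination before attributing any remaining difference to chemistry.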